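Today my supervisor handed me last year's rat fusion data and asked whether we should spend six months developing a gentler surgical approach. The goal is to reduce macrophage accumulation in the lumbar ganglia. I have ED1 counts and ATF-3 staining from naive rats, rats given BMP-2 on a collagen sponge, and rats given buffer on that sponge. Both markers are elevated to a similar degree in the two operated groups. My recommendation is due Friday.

The payoff depends on how many of those macrophages the dissection causes, and these data cannot tell me. Every operated rat had a sponge, and buffer-soaked collagen can bring macrophages into ganglia it probably isn't touching. The ATF-3 looks persuasive, but dissection alone can produce as much with less macrophage buildup. We might perfect our technique and keep much of the infiltrate.

I will recommend first running our current operation with and without a buffer sponge, then comparing day 7 counts. Support for a sponge effect is slim, but a large gap would point us toward the implant.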